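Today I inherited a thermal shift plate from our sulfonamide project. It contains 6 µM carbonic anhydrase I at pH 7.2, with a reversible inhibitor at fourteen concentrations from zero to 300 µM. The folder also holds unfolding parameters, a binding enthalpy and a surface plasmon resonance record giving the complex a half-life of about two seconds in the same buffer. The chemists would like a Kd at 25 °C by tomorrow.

Can I use every dose? With this enzyme family, picomolar inhibitors sometimes make Tm jump at one equivalent and then go flat, possibly because the complex cannot equilibrate during heating. Fitting that flat stretch inflates Kd, and I would then anchor on the first saturated point.

But this complex has a two-second half-life. It exchanges ligand many times during a ramp lasting minutes, so the equilibrium treatment is appropriate. I'll fit the whole titration with the ordinary depletion model:

Lt = (Ku − 1)[Kd(Tm) + Pt/(2Ku)]

Lt and Pt are total molar ligand and protein. Ku is the unfolding constant at each Tm, calculated from the ligand-free melting temperature and the supplied unfolding parameters. With the binding enthalpy ΔHb fixed and temperatures in kelvin, I'll link the doses through Kd(Tm) = Kd(298.15) exp[(ΔHb/R)(1/Tm − 1/298.15)].

The high concentrations carry useful information here, and dropping them would only cost precision. After my routine look at the residuals, I'll send the fitted Kd with the assay's roughly twofold uncertainty.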